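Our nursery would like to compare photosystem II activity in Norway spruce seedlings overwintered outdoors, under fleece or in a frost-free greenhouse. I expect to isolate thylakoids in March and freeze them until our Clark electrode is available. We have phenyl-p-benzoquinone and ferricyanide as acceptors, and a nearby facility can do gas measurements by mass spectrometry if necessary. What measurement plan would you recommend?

First find out whether oxygen in the buffer distorts your comparison. Freeze-thawed spruce thylakoids show light-driven oxygen uptake, which can mask production even with acceptors present and escapes a dark correction. Nitrogen purging is established as helpful in Scots pine, but needs checking in spruce.

Run a few pairs of air-saturated and purged aliquots from all three treatments, with acceptors in both. To purge, bubble nitrogen to zero oxygen and add the thylakoids. A further 8–10 seconds of bubbling is a workable way to regain zero. Stop the gas, seal and illuminate for 60 seconds. Air traces that are lower, bend downward or go negative indicate interference.

Spruce thylakoids can also stick to the electrode membrane and defeat the assay. If yours do, membrane-inlet mass spectrometry with 10% H₂¹⁸O is a workable alternative. Mass 34 follows production, most cleanly early in illumination, while mass 32 reflects both production and consumption.

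If the electrode behaves and all pairs match, stay with air. If any treatment differs, purge every sample and report net values.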